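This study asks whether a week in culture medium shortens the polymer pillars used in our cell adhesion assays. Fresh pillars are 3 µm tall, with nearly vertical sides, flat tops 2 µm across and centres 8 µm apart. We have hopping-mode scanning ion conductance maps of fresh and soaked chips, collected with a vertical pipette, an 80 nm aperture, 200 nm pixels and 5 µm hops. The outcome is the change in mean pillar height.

We will measure heights directly from the existing vertical scans. Steep features can vanish from such scans when their walls lie within a few degrees of vertical and their tips are no wider than the aperture and well below the pixel spacing. The current then stays above the setpoint until the pipette nears the substrate. These pillars have 2 µm tops, spanning 25 aperture widths and ten pixels. Each top faces the pipette and will stop it normally, so tilting is unnecessary.

1. We will confirm the height calibration and estimate noise on a calibration grid, using the same aperture size and setpoint. The 5 µm hops already clear the pillars.
2. We will level each map by subtracting a plane fitted only to the floor between pillars. Pixels beside the walls will be excluded from the fit.
3. We will locate pillars on the 8 µm lattice and omit any cut by the image border. Empty positions will be counted separately as missing pillars, since a standing top of this size would register.
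4. We will define each height as the median of the central 1 µm of the top minus the median of the nearby floor. Pipette broadening affects the edges but should leave this difference intact. We will draw no conclusions about wall shape from the edge profiles.
5. We will average heights within each chip and treat chips as the independent replicates, because pillars on one chip share their fabrication and soaking history.
6. We will report the soaked mean minus the fresh mean, with a 95% Welch confidence interval and a plot of all chip means.

A decrease exceeding the statistical and calibration uncertainty will be read as real shortening. If the interval includes zero, we will state the largest loss compatible with it.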